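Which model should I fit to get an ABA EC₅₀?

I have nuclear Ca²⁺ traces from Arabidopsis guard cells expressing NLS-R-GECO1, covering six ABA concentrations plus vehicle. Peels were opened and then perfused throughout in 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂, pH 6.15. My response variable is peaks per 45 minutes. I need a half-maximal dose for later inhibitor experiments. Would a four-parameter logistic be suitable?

Guard cell nuclei can produce repeated Ca²⁺ peaks with just 20 µM external CaCl₂, and 50 mM KCl does not prevent them. Your counts probably mix buffer-driven and hormone-driven events. A fitted lower plateau will not reliably fix this, because background activity also raises baseline fluorescence and can push real peaks below threshold.

I would repeat the series before fitting. Keep your present buffer for the three-hour opening, but leave CaCl₂ out of the perfusate and every ABA dilution. Begin the five-minute baseline soon after switching, then record each dose for 45 minutes. Afterward, test the sensor with 100 mM CaCl₂ so that zero counts are trustworthy.

Express each trace as (F − F₀)/F₀, using its baseline average as F₀. Count peaks that climb and drop by 0.5 or more, if your noise permits, and measure trace area too. Then try your logistic.

Only one group's work underlies this recommendation. Verify it with full-length vehicle runs in each buffer, and make sure that 20 µM ABA still works without added calcium.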